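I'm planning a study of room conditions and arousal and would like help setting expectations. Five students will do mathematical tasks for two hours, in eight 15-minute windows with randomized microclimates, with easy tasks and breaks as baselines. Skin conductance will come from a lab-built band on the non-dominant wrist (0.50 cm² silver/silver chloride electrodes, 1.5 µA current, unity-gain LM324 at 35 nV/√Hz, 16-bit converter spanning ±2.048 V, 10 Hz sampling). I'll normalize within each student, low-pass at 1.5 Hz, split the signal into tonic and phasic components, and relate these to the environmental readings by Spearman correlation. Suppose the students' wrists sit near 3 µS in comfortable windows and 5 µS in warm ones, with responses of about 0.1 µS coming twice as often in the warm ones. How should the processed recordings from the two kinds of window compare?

The signal begins as sweat filling ducts beneath the electrodes. At 1.5 µA, conductances of 3 and 5 µS become 0.50 and 0.30 V, comfortably within range. A 0.1 µS response lowers these by about 16 and 6 mV, or roughly 260 and 95 converter steps. Amplifier noise, of the order of microvolts, cannot hide that. The voltage must be converted to conductance before normalization, since it runs inversely and shrinks the warm responses.

Some signal could be distorted at the input, but the LM324's bias current of tens of nanoamperes changes the scale by only a few percent. Polarization of silver/silver chloride at 3 µA/cm² should be small, and drift would need to approach 200 mV and follow the randomized conditions to explain the contrast. Sampling at 10 Hz and filtering at 1.5 Hz then preserve responses lasting seconds, while normalization removes units but keeps each student's ordering.

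Warm windows should therefore show a clearly higher tonic level and about twice as many phasic responses, of similar individual size. Both tonic level and response frequency should correlate positively with temperature. Because warmth drives sweating directly, that real difference would not by itself establish greater psychological arousal.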